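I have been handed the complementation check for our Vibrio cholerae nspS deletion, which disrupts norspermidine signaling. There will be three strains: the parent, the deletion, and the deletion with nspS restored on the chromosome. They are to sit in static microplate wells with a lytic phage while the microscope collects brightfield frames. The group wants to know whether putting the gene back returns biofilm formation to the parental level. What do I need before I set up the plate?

First I must add a fourth strain, ∆vpsL with phage, and see whether our software gives it a biofilm score. It cannot make the polysaccharide VPS, so whatever it forms shows me what should not count.

The reason is that V. cholerae norspermidine-signaling mutants and VPS-null cells can answer phage infection by forming aggregates that the parent does not. That is known for one phage at least, so I should allow for it with ours. If I total everything dark, any aggregates in the mask become "biofilm". That might narrow the gap between deletion and rescue, though it has not been shown to conceal a defect.

I will film a few parent and ∆vpsL wells for the full run and inspect the masks. A null score near zero means I need no filter. An appreciable score means I choose a maximum object area that removes its aggregates and spares parental biofilms, then apply it to all four strains. If no size separates them, I will label matrix instead.

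I will judge rescue once the null reads about zero and the parent still registers.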